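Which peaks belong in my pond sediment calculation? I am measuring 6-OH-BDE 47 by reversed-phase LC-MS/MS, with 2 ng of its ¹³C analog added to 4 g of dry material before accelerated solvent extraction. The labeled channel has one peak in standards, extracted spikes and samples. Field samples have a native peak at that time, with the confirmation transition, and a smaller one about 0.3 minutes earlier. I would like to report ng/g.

Adding the earlier peak would inflate your concentration. Integrate only the one that coelutes with the label.

Combining peaks is appropriate for 6'-OH-BDE 100, whose native and labeled forms both transform into a slightly earlier-eluting OH-pentaBDE, particularly during accelerated solvent extraction. There, the labeled channel reveals the product, and you sum the pair in each channel before taking the ratio. Another congener warrants that treatment only if extracted spikes show the same behavior.

Your labeled 6-OH-BDE 47 comes through extraction as a single peak. The extra native signal has no labeled partner, so it is most likely a separate compound in the pond, perhaps an isomer sharing the transition.

Proceed with ordinary isotope dilution. Divide the matching native area by the labeled area to get R, and fit your standards to R = a × (native/labeled concentration ratio) + b. Multiply (R − b)/a by 0.5 ng/g, which is your 2 ng of label over 4 g. Review the blanks and report spike recoveries as you normally would.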